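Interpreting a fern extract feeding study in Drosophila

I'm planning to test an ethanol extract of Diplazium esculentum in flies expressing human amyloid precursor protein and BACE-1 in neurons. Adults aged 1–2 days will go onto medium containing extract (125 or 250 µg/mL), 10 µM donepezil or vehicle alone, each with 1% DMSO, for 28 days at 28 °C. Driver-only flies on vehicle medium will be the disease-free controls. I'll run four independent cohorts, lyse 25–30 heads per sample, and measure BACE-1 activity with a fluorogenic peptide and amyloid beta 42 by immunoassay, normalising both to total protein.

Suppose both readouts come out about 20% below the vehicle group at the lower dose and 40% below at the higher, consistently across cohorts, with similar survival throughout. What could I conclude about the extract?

BACE-1 makes the first cut in amyloid precursor protein, and the fly's gamma-secretase then releases amyloid beta. The peptide assay measures cleavage capacity in the head lysate, while the immunoassay independently measures accumulated product, so a parallel fall is biologically coherent.

Four weeks on 1% DMSO could shift either readout, but the vehicle group receives the same concentration for the same time. Any such shift is already in your baseline and would not produce a decline that deepens with extract dose while DMSO stays constant. Similar survival also argues against selective loss of badly affected flies.

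You could conclude that dietary extract dose-dependently lowers head BACE-1 activity and amyloid beta 42 in this model, by about 20% at 125 µg/mL and 40% at 250 µg/mL, without an evident survival cost. Report this with cohorts as the four replicates. The pattern is consistent with reduced amyloid production through BACE-1, although these assays do not distinguish direct inhibition from a smaller amount of enzyme.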